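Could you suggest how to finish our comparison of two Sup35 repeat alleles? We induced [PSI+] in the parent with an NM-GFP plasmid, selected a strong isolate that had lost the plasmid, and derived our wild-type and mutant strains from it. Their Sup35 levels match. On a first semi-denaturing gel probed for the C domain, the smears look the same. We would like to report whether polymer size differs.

Carry on with these strains. A tagged NM fragment can hide a mutation's size effect when it is expressed in the cells being compared, even from a single matching copy. Your plasmid was gone before you made the pair, so that concern does not apply, and your blot compares the alleles directly.

Repeat the gel with independent cultures harvested at the same density, load equal amounts in neighbouring lanes, and compare the intensity profiles. If they still overlap, report that the mutation causes no detectable change in polymer size under these conditions.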